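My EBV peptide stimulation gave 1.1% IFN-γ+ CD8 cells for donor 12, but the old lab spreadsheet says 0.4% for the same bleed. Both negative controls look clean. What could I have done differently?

My first bet is a difference in the peptides. EBV pools vary widely, and one containing lytic epitopes from BZLF1 or BMLF1 can give a much larger response than one covering only latent antigens. Short optimal peptides can also stimulate CD8 cells better than 15-mers. Check the pool, lot and concentration against the original notebook, with 1 to 2 µg/ml per peptide being usual.

Next comes the analysis, which is the quickest thing to check. A response of 1.1% of CD8 cells could easily be 0.4% of all T cells, so find out which denominator the spreadsheet used. Responding cells also downregulate CD3 and CD8, and tight gates can lose them without affecting the negative control. If the old FCS files survive, analyse both runs with the same gating strategy. Look at event counts too, since a result based on a couple of dozen positive cells is imprecise.

The other good candidate is cell handling. Better viability or an overnight rest after thawing can raise the response, as can using fresh cells or stimulating for longer. Costimulation and the choice and timing of secretion inhibitor matter too. If you stimulated overnight before adding the inhibitor, IFN-γ from true responders may have activated bystander CD8+ MAIT cells in the peptide well alone, which you can check by gating out Vα7.2+ CD161-high cells on a repeat. Compare any other donors and positive controls shared between the runs. A general increase points to handling or staining, whereas an increase confined to EBV points to the peptides. If only donor 12 differs, check the vial identity and spreadsheet entry, although a pool change can also affect just one donor through their HLA type.

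If the records don't settle it and you can spare a vial, split it between the old protocol and yours, with duplicate wells of a million cells and matched DMSO controls. Aim for at least 50,000 CD8 events each.

You may well have done nothing wrong, as 1.1% is entirely plausible for EBV. If the old method can't be recovered, use your own result once it repeats, and avoid pooling it with the historical values.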